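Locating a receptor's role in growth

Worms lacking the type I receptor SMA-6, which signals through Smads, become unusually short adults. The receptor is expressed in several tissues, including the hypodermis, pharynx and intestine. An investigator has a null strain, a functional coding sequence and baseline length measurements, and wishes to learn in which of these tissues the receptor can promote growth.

Begin the hypodermal test with elt-3. The familiar collagen promoters, rol-6 and dpy-7, can be active there without restoring this pathway's effect on length. Before dismissing a tissue, compare pharyngeal expression with and without the unsuccessful construct, since it may add substantial growth in combination. For several lines, calculate percentage gain as 100 × (transgenic mean / non-transgenic sibling mean − 1), once all animals are laying. Extra gain suggests that the tissue contributes. Reports on these promoters conflict, so verify the preference against native-promoter rescue for the gene in question.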